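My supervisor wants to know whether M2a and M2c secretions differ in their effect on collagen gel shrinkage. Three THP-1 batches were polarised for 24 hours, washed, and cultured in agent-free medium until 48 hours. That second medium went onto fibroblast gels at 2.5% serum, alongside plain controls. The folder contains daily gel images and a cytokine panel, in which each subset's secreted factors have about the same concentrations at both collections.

Conditioned medium contains what cells release between one medium change and the next, so these gels saw only second-day output. That becomes a problem when the factors distinguishing the subsets appear early and leave with the wash, as TNF-α, IL-1β and IL-18 can with M1 cells. In that event I would have to recreate the first-day profile from recombinant proteins.

Here there is no M1 arm, and the panel shows that each subset's profile survived the change. The later medium carries the measured signals, and washing has dealt with the polarising agents. I can use the experiment as it stands.

I'll outline each gel and calculate percentage compaction as 100 × (1 − area/initial area) at 24, 48 and 72 hours. After averaging replicate gels within each batch, I'll compare M2a with M2c and each with plain medium, treating batch as the independent unit. I'll report the differences with confidence intervals. If the subsets look alike, I'll say that we detected no difference under these conditions.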